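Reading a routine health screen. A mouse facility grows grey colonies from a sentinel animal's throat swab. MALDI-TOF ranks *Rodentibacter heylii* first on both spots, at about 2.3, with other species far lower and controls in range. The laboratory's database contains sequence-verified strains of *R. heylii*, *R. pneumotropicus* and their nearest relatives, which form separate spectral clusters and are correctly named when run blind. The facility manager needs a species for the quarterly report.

Most microbiologists would first accept the top match because it exceeds 2.0, and here they would be right. Confirm that the culture is pure, note the agreement between spots and the passing controls, and report *Rodentibacter heylii* with the database version.

That habit becomes unsafe when a genus is thinly represented. A close relative with no reference spectrum may then pass as the familiar species, and a PCR directed at shared sites may agree. Poor scores from distant relatives offer no protection. Under those conditions, only the genus should be reported until sequencing places the isolate.

In this laboratory, the nearest relatives are present and are recognised correctly as unknowns. Had the isolate belonged to one of them, its own entry should have led the ranking. Withholding the name or ordering gene sequences would add delay for little gain.

Performance with close relatives is mixed across laboratories and not thoroughly documented. When using another system, check its records for the same evidence of separation.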